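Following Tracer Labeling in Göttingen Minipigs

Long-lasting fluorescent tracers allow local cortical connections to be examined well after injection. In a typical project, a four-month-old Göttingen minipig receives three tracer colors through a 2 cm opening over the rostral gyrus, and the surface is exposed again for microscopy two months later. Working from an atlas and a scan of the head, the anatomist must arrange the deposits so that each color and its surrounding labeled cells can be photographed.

The natural first choice is to set the deposits as far apart as the opening allows. That works for same-day imaging, but a growing skull remodels around a brain that changes little in size and tilts relative to the bone. In young Yucatan minipigs, this hides the lateral cortex within about one to three and a half months and leaves the medial cortex visible. The evidence is qualitative, gives no safe margin, and may not transfer to Göttingens. Begin with medial placement, therefore, and confirm the direction in the first animal before committing the others.

Site the opening so that the region of interest occupies its medial half. To prevent dural adhesions, insert a flat, transparent PDMS disk extending 5–10 mm under the cut dura. A 30–45 degree head-up tilt and an end-tidal CO2 of 33–35 mmHg provide the necessary space. Fix the disk to the dura with glue, which avoids both migration and torn suture holes.

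Pass the needle through the disk and arrange the colors from front to back on the medial side. Allow for the width of the objective, and spare the sagittal sinus and its veins. Chart each deposit relative to the surface vessels and the bone edge. Line the hole with an independent rigid polypropylene ring to restrain ingrowth, then close the scalp over it, because pigs rub against their pens.

At the second operation, identify the charted vessels and work outward from the midline. An absent color should prompt a search beneath the bone: follow its vessels to the rim, enlarge the opening there (laterally, if the Yucatan pattern holds), refasten the disk, and examine the fluorescence. Uniform opacity instead suggests a membrane under the disk, which calls for removing the membrane and renewing the disk. Finally, compare each deposit's distance from the unextended rim with its starting value to establish the offset for this breed.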